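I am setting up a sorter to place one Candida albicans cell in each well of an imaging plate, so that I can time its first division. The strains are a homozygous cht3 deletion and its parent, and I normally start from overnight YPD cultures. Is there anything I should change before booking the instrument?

Start from plates, because this mutant stays connected in YPD broth and one sorted event could deliver a whole chain. Give both strains 24 hours on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, w/v), followed by 14 hours on a fresh streak, all at 30°C. Lift the growth directly into PBS, wash it, and sort without any liquid subculture. On this poor medium the mutant should separate much like its parent. The evidence is slim, so look at the suspensions and the first wells under a microscope.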